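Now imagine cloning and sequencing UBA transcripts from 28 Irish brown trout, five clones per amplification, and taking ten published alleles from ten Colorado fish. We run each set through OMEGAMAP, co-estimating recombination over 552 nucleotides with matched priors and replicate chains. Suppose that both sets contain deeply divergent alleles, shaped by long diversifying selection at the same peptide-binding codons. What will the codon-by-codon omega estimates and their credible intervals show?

Information about omega comes from substitutions accumulated along the alleles' genealogy. With deeply divergent lineages, ten alleles already capture much of that history, while additional fish often contribute repeats or close relatives. The smaller Colorado set should therefore lose some precision, but much less than the fish counts suggest, and is unlikely to lose the main signal.

Cloning can introduce polymerase errors and chimeras. Scattered errors would nudge conserved codons towards an omega of one, and chimeras would chiefly inflate recombination. Both should be minor beside the divergence among these alleles, especially if sequences are confirmed in independent clones. Genuine recombination, which can mimic selection in single-tree analyses, is modelled here.

Both profiles should show a background mostly below one, with peaks well above one at largely the same peptide-binding codons, spreading to neighbours if omega is estimated in blocks. Credible intervals at the peaks will be broad, plausibly spanning severalfold, mostly overlapping between sets and probably somewhat wider for Colorado. The strongest sites should exclude one in both, while marginal sites will do so in only one set. Such mismatches would not demonstrate different selection in the two populations, because the signal largely predates their separation.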